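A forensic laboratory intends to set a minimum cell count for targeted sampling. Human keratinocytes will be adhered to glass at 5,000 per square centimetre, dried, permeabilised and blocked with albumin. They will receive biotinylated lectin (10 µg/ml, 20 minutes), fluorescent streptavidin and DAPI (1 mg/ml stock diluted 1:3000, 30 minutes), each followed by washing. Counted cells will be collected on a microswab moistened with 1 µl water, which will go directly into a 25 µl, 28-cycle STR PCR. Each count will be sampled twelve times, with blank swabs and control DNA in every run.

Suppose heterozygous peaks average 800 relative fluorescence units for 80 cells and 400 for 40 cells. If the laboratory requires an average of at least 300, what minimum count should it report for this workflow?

Both measurements give 10 fluorescence units per cell, which points to 30 cells for an average of 300. If that proved wrong despite clean blanks and good control DNA, where would I look? Control DNA never goes through staining, and blanks have no template to lose, so neither would reveal inhibition or damage caused by the stains.

DAPI is my first suspect because it binds DNA. The working solution is about 0.33 µg/ml. Even if a whole microlitre entered the PCR, it would give only about 13 ng/ml, or roughly 40 to 50 nM, well below the micromolar levels at which I would expect trouble from such dyes. In practice the slide is washed and the swab is moistened with water, leaving mainly the dye bound in a few dozen nuclei. Lectin and streptavidin would arrive only in traces, and albumin is well tolerated in PCR. More decisively, the measured peaks come from stained, swabbed cells, so any losses are already included. Doubling the cells doubles the cell-bound stain, yet the signal doubles too.

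Could recovery fall away just below 40 cells? A fixed loss on the swab would show up as a line that missed the origin, and these two means show no such offset. Thirty diploid cells contain roughly 200 pg of DNA, against roughly 260 pg in forty. That is a short extrapolation at 28 cycles, and I would expect slightly more relative scatter without a sudden drop in mean peak height.

I would report a minimum of about 30 cells for this workflow, including that count in the twelve-replicate series so that the reported limit is directly measured. It is the count at which the average should reach 300, so individual samples will fall on either side of that value.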